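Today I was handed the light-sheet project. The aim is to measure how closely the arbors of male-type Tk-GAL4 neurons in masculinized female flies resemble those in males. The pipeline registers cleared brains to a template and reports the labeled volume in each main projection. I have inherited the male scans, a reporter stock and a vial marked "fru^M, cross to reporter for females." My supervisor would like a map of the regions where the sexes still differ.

What would that cross put opposite fru^M? If the reporter stock is normal at fru, I get fru^M/+ females, which form an incomplete set of these neurons. My pipeline adds up labeled voxels, so it could display missing cells as stunted branches, and I would wrongly call those regions beyond FruM's control.

It is tempting to argue that one FruM-producing copy should do, since +/fru^4-40 males manage with one. But fru^M/+ and fru^M/fru^4-40 females also have one each, and only the latter match males. The mechanism is unsettled, so I have to control both alleles.

My first job is therefore to get fru^4-40 into the reporter stock, allowing time for third-chromosome recombination. I must also check that stock for fru^FLP. It is hypomorphic and cannot stand in for the deficiency, so I would replace it with Otd-nls:FLPo.

Then I will scan fru^M/fru^4-40 flies of both sexes, +/+ and +/fru^4-40 males, and females without fru^M, all with identical labeling. I will count FruM-positive labeled somata, faint ones included, before I compare any volumes.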